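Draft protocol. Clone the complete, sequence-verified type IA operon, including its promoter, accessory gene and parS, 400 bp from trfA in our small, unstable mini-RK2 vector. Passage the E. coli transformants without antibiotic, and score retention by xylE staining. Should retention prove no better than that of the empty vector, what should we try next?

Comments. A missing or mutated component would be most people's first guess, but this insert is complete and sequenced.

Consider instead how little DNA separates it from an indispensable gene. Proteins that move outward from a loading site can repress whatever they cover, so a stabilizing element can destabilize its own vehicle. ParB can cover several kilobases, and trfA is well inside that range. A flat result could thus reflect good partition offset by poor replication, and you would discard a functional cassette. Try confining ParB first, although support for this remedy is limited.

1. Rebuild with one symmetric, high-affinity lac operator on either side of the cassette, keeping the origin, trfA, marker and xylE outside.
2. Add lacIq to the backbone. Operators alone are insufficient, probably because the host makes too little LacI to maintain a barrier.
3. Leave out all lac inducers.
4. Repeat the assay over 40 generations with empty and cassette vectors, each with and without lacIq.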